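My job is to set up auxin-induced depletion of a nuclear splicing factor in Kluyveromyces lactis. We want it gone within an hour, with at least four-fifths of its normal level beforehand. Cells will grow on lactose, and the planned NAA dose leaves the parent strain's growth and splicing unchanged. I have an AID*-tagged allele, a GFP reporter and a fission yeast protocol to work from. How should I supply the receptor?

Auxin toxicity would be most people's first concern, but the parent tolerates our dose.

I am less comfortable about taking a recipe optimised in one organism as a guide to what is best in another. An optimisation shows that a change helped in that cell. Even with a tidy explanation attached, it may do nothing elsewhere, or do harm.

For me the borrowed optimisation would be fusing Skp1 to rice TIR1, which should aid ligase assembly and does improve depletion in fission yeast. Yet in S. cerevisiae, at moderate expression, it slows nuclear reporter clearance from about 20 minutes to about two hours. It also preserves the baseline, which plain TIR1 lowers by about 30%. The cause is unknown, so I can only suspect that K. lactis behaves like its closer relative. If it does, the fusion would miss my deadline and plain TIR1 might miss my baseline requirement.

I'll build plain TIR1 and Skp1-TIR1 at the same locus with the same medium-strength promoter, alongside a receptor-free strain. Each gets the same nuclear GFP-AID* reporter. Without auxin, I'll calculate leak as 1 − F(receptor)/F(no receptor), using background-subtracted fluorescence. Then I'll give all three NAA and sample every five minutes at first, continuing to three hours. That should show whether the fusion is slower here too. I'll keep the least leaky receptor that meets the hour, and verify both requirements on the splicing factor itself.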